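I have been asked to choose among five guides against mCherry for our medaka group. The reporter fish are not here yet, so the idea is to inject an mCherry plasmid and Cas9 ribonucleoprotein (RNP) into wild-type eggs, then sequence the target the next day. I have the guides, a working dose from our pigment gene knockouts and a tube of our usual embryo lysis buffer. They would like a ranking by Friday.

A quick lysis could have me calling good guides dead. Cutting and repair happen mainly in nuclei, while injected plasmid may sit largely untouched in the cytoplasm. My PCR would amplify both, giving only the nuclear editing rate multiplied by the nuclear fraction of the plasmid.

So I need nuclei before I need lysis buffer. I will homogenize dechorionated embryos in ice-cold isolation buffer, spin at 10,000 × g for 8 minutes and save the supernatant. Then I will resuspend the pellet, underlay it with 1 M sucrose in PBS and spin at 5,000 × g for 8 minutes, doing this twice at 4°C. Only that pellet gets digested with proteinase K for the ranking. I will start at twice our knockout RNP dose, injected separately so that nothing is cut in the needle.

This approach rests on limited zebrafish evidence and is untested in medaka. I will clone our pigment gene target as a control and measure plasmid and chromosomal editing in the same nuclei. If only the chromosome is edited, I should suspect carryover or too little RNP.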